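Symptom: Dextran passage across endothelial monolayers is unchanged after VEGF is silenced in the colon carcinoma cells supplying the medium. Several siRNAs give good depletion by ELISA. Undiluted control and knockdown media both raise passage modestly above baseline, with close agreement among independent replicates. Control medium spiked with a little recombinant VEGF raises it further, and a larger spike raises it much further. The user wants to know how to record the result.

Action: Record that secreted VEGF makes no detectable contribution under these conditions. A negative result can mislead when full-strength medium pushes the monolayer to its maximum response, in which case both media should be retested at one submaximal dilution. Here, adding VEGF to control medium increases leakage in a graded way, so neither VEGF signalling nor the readout is saturated. Diluting would merely shrink a modest signal. Keep the undiluted comparison, report its uncertainty with the spiked controls, and move on to other candidate factors.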